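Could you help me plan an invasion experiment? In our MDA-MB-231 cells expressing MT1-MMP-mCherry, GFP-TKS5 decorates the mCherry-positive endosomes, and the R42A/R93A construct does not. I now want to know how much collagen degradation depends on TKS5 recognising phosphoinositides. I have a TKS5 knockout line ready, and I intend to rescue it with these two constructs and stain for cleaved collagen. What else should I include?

The usual rescue compares wild type with R42A/R93A, but that mutant loses MT1-MMP association along with lipid binding, so you could blame lipids for a defect caused by losing the protease contact. R42A removes detectable phosphoinositide binding while keeping the association and most endosomal recruitment. R93A keeps most lipid binding but loses both association and recruitment.

1. Rescue with empty vector, wild type, R42A, R93A and the double mutant. Match TKS5 levels among the rescues, and hold MT1-MMP constant.
2. Confirm the assignments with lipid strips and MT1-MMP co-immunoprecipitation, using full-length TKS5 and its isolated PX domain.
3. Measure cleaved collagen per cell. Wild type versus R42A addresses your lipid question, while R93A tests the association.
4. Quantify TKS5 intensity at both endosomes and invadopodia. The invadopodial pool relies on a different lipid, so an R42A degradation defect need not originate at endosomes.

These localisation patterns are known mainly from cells overexpressing MT1-MMP. Repeat the key comparison at endogenous levels, where lipids could count for more.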